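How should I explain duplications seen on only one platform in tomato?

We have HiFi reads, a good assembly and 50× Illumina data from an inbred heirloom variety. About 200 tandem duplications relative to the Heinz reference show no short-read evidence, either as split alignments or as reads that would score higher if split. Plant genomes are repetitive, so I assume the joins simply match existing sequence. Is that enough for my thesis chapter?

Best answer: No, because a unique join also goes unseen if hardly any good reads cover it. That is the commoner explanation for human duplications. The evidence comes from very few genomes and may not transfer to tomato, so measure your own proportions.

Start with isolated events and reconstruct each allele plus 2 kb flanks. Keep it only if three or more HiFi reads span it closely, it contains just the expected structural change, and no residual differences remain. A wrong base would make good Illumina reads look bad.

Slide a read-length window across the join, one base at a time. Divide the number of windows aligning better to Heinz with your duplication inserted than to plain Heinz by the total. Under 0.3 is uninformative, while 0.5 or above is distinctive.

Now align your actual reads to the reconstructed alleles and tally error-free crossings. Distinctive joins with tallies far below your supported duplications suggest poor sequencing. Report both measures together, since a site can have both problems.

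Finally, simulate reads from your assembly at matching length and depth. If sequencing is responsible, the distinctive joins should gain support.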